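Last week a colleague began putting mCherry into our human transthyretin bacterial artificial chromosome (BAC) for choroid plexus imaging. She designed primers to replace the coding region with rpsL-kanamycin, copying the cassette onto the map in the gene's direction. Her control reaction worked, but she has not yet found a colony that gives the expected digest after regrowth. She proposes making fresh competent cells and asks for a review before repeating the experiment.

Repeating with better cells is the usual response, but it rebuilds the same potentially unstable intermediate. A cassette's direction can matter during propagation in E. coli, despite its independent promoter and eventual removal. At transthyretin, same-direction insertion is known to fail where reversal works.

She should keep both homology arms, swap the primers' cassette-binding segments, and re-pair her junction primers. She should then confirm the digest and streptomycin sensitivity after retransformation and regrowth. The mCherry still follows the gene. This precedent covers one locus, so untested genes warrant both orientations.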